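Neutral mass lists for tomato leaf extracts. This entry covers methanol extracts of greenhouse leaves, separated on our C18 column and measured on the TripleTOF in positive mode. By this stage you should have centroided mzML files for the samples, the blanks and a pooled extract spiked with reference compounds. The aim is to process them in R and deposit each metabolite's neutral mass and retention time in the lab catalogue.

1. List the reference compounds' co-eluting adducts and fragments from raw spectra, including weak and early compounds. These ions are your test, because CAMERA needs at least two related ions to infer a mass.
2. Pick peaks in XCMS with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adjusting peak width to the column. Disabling the prefilter matters most. Its default demands three scans reaching intensity 100, which can erase most companion ions while leaving a convincing table of protonated ones.
3. Tighten the prefilter and `snthresh` only while your listed ions survive. Lowering `snthresh` cannot undo prefilter losses, which happen first.
4. Run `groupFWHM`, then annotate with and without `groupCorr`. Relax the correlation cutoff if known pairs split, since real adducts can differ in shape.
5. Count correct reference masses, and retain lone features as tentative [M+H]+, because some compounds will still lack partners.
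6. Compare with the prefilter switched on. Evidence for this advice is narrow, and intensity scales vary between instruments and converters.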